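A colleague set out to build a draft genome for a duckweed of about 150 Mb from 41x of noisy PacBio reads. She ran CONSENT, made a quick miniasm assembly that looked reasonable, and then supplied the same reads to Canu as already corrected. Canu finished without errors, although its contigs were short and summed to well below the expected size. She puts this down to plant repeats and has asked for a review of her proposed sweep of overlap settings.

Rerun Canu on the raw reads, with its correction enabled, before sweeping anything. Short contigs and missing length are just what can happen when CONSENT stands in for that stage. At this scale the penalty can exceed tenfold in NGA50, with around a third of the genome absent. Repeats alone are a weak explanation, given that miniasm coped, and its success does not certify the reads for Canu.

Leftover errors may be tripping Canu's stricter filters, but that is conjecture, and the sweep could consume weeks without helping. Support for this diagnosis is limited, and the rerun tests it directly.

She should also add a miniasm assembly of the raw reads, polished afterward, because that assembler can likewise lose contiguity from correction.

For each candidate, the revised report should list total length and length in contigs exceeding 50 kb as fractions of 150 Mb, together with base accuracy and, if a suitable reference exists, NGA50 and misassemblies. She should adopt whichever pipeline does best on these reads, even if that turns out to be miniasm.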